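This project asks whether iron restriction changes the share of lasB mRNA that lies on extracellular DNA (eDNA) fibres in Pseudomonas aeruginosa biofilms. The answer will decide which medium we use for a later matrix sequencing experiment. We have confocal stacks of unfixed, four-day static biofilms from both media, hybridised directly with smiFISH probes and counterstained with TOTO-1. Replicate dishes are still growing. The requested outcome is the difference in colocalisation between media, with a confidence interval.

The existing stacks will serve only as structural references. Matrix RNA is bound to eDNA that blocks probes, so both media could score near zero whatever their fibres contain.

The comparison will instead use partly digested biofilms. Pilot dishes from each medium will receive 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I, in buffer containing magnesium and calcium, for 30 minutes at 37°C. They will then be rinsed and hybridised. We will adopt the lowest dose giving clear signal on continuous fibres in both media, probably 0.05–0.1 mg/mL. Every replicate, including scrambled-probe, FLAP-only and lasB knockout controls, will receive that dose from one enzyme batch.

After thresholding, we will calculate the Manders coefficient as probe intensity in eDNA-positive pixels divided by total probe intensity. We will average fields within each independent culture and report the difference between media with a 95% Welch interval.

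This outcome describes accessible RNA. Because the approach has little validation across growth conditions, we will check that the difference keeps its direction at a neighbouring dose before choosing a medium.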